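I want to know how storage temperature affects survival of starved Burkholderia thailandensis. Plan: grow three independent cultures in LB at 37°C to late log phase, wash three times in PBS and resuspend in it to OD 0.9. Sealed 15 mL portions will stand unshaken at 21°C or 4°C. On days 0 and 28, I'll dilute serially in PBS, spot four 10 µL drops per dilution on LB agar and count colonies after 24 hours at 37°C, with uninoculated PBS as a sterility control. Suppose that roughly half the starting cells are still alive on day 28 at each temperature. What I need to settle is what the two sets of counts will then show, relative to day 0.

If every living cell made a colony, we would get half the day 0 count at both temperatures, so let's check what the cells touch on the way. The PBS washes remove nutrients as intended, and dilution in the same buffer adds little osmotic stress. Sealing limits oxygen, but any resulting deaths are already included in our assumed survival. Settling and sticking to the tube could lose us some counts, although at OD 0.9 the walls can hold only a small share, and thorough mixing handles the sediment.

Then we reach the LB agar, which does more than feed cells. Autoclaved rich medium contains some hydrogen peroxide and generates more in light. Abrupt feeding at 37°C also makes starved cells produce their own reactive oxygen. Our fresh day 0 cells cope with this. At 21°C, cells can still adapt to starvation and maintain their defences, so most survivors should cope too.

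At 4°C, however, we are holding a cold-sensitive tropical organism well below its growth range, with little protein synthesis or repair for four weeks. Its survivors are likely to be injured and peroxide-sensitive, so the plate itself can kill them or prevent their growth. This needn't be a large effect to mislead us, since failure of half the survivors would already create a twofold difference, and cold-starved cells can lose far more plating efficiency than that. We might even see growth in dense spots, where cells share peroxide removal, and abruptly none at higher dilutions.

So we expect roughly 50% of the day 0 count at 21°C, but far less at 4°C, plausibly by orders of magnitude, despite equal survival. The exact shortfall needs measuring. We should plate in parallel on LB with catalase or sodium pyruvate, read again at 48 to 72 hours for delayed colonies, and compare with liquid most-probable-number counts and a viability stain before interpreting missing colonies as death in storage.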